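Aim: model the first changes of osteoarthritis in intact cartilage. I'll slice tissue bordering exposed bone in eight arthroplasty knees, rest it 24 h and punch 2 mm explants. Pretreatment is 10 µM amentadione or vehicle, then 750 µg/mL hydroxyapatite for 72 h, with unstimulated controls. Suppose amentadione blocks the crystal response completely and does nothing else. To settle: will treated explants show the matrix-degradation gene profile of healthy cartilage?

Your gene readout will reflect everything the chondrocytes are responding to, including the disease they brought with them. Cartilage bordering exposed bone in an arthroplasty knee comes from the edge of an end-stage lesion. It is typically fibrillated and depleted of proteoglycan, with clustered cells and altered expression of genes such as MMP13 and ADAMTS5. It may already contain calcium crystals. Even with no added hydroxyapatite, these explants would therefore have an osteoarthritic profile.

For that not to matter, the 24 h rest and subsequent culture would have to reset the cells. Some acute responses may fade, but the damaged matrix and long-standing changes in cell state will persist. Punching after the rest also adds a fresh wound response, particularly in 2 mm pieces. That affects all groups, so the drug comparison survives, but it further separates your baseline from healthy tissue.

So no, treated explants should match your unstimulated osteoarthritic explants. Completely blocking the crystal response removes only the increment caused by the crystals, and that increment may be modest in tissue that is already activated. You could report that amentadione prevents hydroxyapatite-induced changes in advanced osteoarthritic cartilage. To approach early disease, use macroscopically intact, histologically graded cartilage far from the lesion, recognising that it still comes from a diseased joint, and rest it after punching. Any claim about a healthy profile needs age-matched, non-arthritic donor cartilage processed in the same way.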